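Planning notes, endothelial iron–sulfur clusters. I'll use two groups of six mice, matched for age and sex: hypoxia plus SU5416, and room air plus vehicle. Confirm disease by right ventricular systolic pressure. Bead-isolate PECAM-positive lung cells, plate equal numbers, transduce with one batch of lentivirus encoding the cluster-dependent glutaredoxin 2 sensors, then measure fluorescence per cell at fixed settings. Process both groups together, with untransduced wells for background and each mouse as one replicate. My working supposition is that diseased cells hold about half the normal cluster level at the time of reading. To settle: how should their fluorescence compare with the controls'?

These sensors fluoresce when a bridging [2Fe–2S] cluster joins two glutaredoxin 2 molecules carrying complementary fluorescent protein fragments. Fewer clusters should therefore mean less signal. If the experiment misled despite convincing pressures and clean backgrounds, the likeliest unseen step would be sensor delivery and expression, which untransduced wells cannot report.

Diseased endothelium might take up less virus or make less protein. To erase a true halving, however, it would need to produce roughly twice the signal per available cluster, while poorer expression would only exaggerate the expected decrease. Lentivirus does not require dividing cells, and both groups are the same cell type, plated equally and given the same virus under the same conditions. A modest difference is plausible, and the need for both sensor halves could amplify it, but nothing given suggests one large enough to reverse the result. It matters mainly for interpreting the size of the decrease.

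A second possibility is that the days spent in ambient oxygen for isolation and sensor expression allow clusters to recover. That could weaken the link to the state in the animal, but the supposition already specifies half the normal level at reading, so it does not change this prediction.

Diseased cells should therefore be clearly dimmer than controls, with background-subtracted fluorescence per cell at roughly half the control value as a first estimate. The ratio need not be exactly 0.5, because complementation is not strictly linear and the assembled fluorophore accumulates over time. The comparison should use one mean per mouse, read at the same interval after transduction. Parallel wells with a cluster-independent split fluorescent pair, such as a GCN4 leucine zipper, would help confirm that the decrease reflects clusters rather than expression.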